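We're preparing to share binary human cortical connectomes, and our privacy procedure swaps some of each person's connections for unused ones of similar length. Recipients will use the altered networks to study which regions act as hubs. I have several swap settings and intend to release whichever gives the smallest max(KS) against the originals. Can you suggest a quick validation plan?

Choosing that way could favor the settings that harm your recipients most. Swapping long edges raises max(KS) less than swapping short ones, which support clustering, but it reshuffles hubs more.

For every setting, compute the proportion of original edges surviving in three length bands, divided at about 30 and 90 mm. Also compute the Spearman correlation between each person's regional degrees before and after alteration. Among settings that meet your privacy requirement, prefer those preserving the longest band and the degree ranking. Read max(KS) chiefly as a check on local structure.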